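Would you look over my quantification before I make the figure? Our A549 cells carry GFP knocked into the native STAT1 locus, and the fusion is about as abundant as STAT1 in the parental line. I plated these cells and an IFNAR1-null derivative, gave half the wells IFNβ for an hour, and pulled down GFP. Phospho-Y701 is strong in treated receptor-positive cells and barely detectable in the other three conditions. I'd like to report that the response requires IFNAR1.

Your fusion is expressed from the native locus at normal abundance. Tagged STAT1 can acquire receptor-independent Y701 phosphorylation when it is transiently overexpressed, but you have no such excess, and your untreated and knockout lanes are quiet. Go ahead with ordinary densitometry. Using unsaturated exposures, normalize phospho-Y701 to total STAT1-GFP in each lane, then compare treated with untreated for each genotype across independent repeats. If the resting signal is too faint to divide by reliably, plot the normalized values. You can report that the response requires IFNAR1.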